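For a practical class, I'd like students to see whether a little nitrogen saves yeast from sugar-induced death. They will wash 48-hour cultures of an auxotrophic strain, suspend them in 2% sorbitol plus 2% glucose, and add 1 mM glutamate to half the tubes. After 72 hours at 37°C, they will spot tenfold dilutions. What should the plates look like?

The plan sets a modest intervention against one large stimulus and looks only at the end result. An end result that tops out early can disguise a big shift underneath. Think of mutant worms whose nerves barely release transmitter: their muscle calcium still peaks normally, probably because the muscles have grown more responsive.

Here the topped-out signal is killing, and glutamate supplies the shift. Both rows of spots will probably look similarly sparse, and students will decide that glutamate does nothing.

Yet 1 mM glutamate can rescue completely at 10 mM glucose, which kills unprotected cells as effectively as your 110 mM, by roughly four logs. At the high dose, even partial rescue takes about ten times more glutamate. The explanation is unsettled and the figures come from one background, so pilot your strain at 0, 2, 4, 6, 8, 10, 20 and 110 mM. Give the class the lowest fully killing dose, likely near 0.18%, as well as 2%, and have them compare glutamate's protection at each.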